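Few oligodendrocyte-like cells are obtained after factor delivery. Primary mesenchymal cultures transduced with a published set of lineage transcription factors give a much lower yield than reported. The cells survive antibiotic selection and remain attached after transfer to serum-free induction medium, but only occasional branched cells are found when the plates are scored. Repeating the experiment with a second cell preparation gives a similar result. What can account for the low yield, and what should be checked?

The likeliest cause is that few cells express all the factors strongly enough. Surviving selection only proves delivery of a resistance gene, and vectors sharing one marker cannot be selected individually. With three vectors each reaching 40% of cells, only about 6% receive the full set. Co-stain for the factors three days after induction and again at two weeks. Low initial overlap calls for fresh, individually titrated virus, separate selection markers or a polycistronic vector. Fading expression suggests silencing or loss of the expressing cells. For inducible systems, confirm rtTA delivery and replace doxycycline every two days.

Next, the plates may be scored too early, or in conditions that do not support the converted cells. Adult mesenchymal cells can need weeks longer than embryonic fibroblasts, so sample at three, five and eight weeks. Use a laminin coating and fresh PDGF-AA and FGF2 at 10 to 20 ng/ml each, followed by a week with about 40 ng/ml T3 and no mitogens. Attached stromal cells say little about whether the medium suits oligodendroglia, so test it on primary oligodendrocyte precursors. Replate if unconverted cells become confluent.

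The starting population may also be less responsive. Two preparations make a bad isolate unlikely, but they may share an unfavourable donor age, tissue source or passage number. Use passage 2 to 4 cells from young donors, and test for mycoplasma.

Check that the yields are comparable, too. Published figures may count all O4-positive cells, or use the number initially plated as the denominator, whereas counting branched cells misses bipolar precursors. Stain live for O4, change medium gently because converted cells detach easily, and include an empty-vector control. In rat adipose stromal cells, Sox10 alone can induce O4 without full conversion, so branched cells positive for myelin-associated glycoprotein (MAG) are the better measure. For other sources, a Sox10-only well will show whether O4 overcounts.

The most informative single experiment is to run the published cell type beside the mesenchymal cells with the same virus and medium. Failure in both implicates reagents or protocol. If only the mesenchymal cells fail despite good coexpression, scale up, enrich by O4 sorting if it tracks conversion in these cells, and expand the converted cells.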